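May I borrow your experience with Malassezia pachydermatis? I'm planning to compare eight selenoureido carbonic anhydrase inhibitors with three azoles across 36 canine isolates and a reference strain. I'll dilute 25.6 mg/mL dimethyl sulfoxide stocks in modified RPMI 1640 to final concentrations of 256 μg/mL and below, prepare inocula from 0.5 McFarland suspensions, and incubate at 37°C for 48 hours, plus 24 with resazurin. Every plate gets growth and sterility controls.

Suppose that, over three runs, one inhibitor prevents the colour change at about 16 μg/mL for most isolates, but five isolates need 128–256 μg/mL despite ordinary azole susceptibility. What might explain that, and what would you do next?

My first thought is the solvent, since DMSO can slow yeast growth. At 16 μg/mL, though, it is only about 0.06%, far too little to explain inhibition. It reaches 0.5–1% at 128–256 μg/mL, which is usually tolerated, and any contribution there would make the five isolates look more susceptible than they are. It cannot create the gap, and a matched solvent control would cover those top wells.

Could the five simply have received more cells? Malassezia clumps, so equal turbidity doesn't guarantee equal counts, and a heavy inoculum can turn resazurin pink despite partial inhibition. I could see that shifting an endpoint by a dilution or so. An eight- to sixteenfold shift in the same isolates over three runs, with ordinary azole results, is much harder to explain that way. Direct reduction of the dye by the compound wouldn't single out particular isolates either.

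I would therefore read this as real reduced susceptibility, through a mechanism that spares the azoles. That is reasonable because azoles act on sterol synthesis. An altered or more abundant β-carbonic anhydrase is a candidate, as are lower uptake and better handling of selenium or oxidative stress, since the compound may not act solely through its intended target. Broad multidrug efflux seems less likely.

Next, I would confirm the five isolates' identity and relatedness by sequencing, and check their endpoints with counted inocula and viable counts. Your results for the other seven inhibitors will show whether the shift is shared across the class. I would then compare carbonic anhydrase sequence and expression with several susceptible isolates, and test for rescue by elevated CO₂ at controlled pH. Rescue would support carbonic anhydrase as the target, while loss of activity in a sulfur or oxygen analogue that still inhibits the enzyme would point towards selenium chemistry.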